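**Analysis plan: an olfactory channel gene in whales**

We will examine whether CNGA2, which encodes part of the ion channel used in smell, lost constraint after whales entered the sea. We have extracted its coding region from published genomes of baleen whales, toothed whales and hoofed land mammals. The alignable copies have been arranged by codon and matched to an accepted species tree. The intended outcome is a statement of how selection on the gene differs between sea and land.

We will run RELAX three times, testing all whales, baleen whales alone and toothed whales alone, with correction for multiple tests. Land mammals will always be the designated reference, and whales outside the test set will remain unlabelled. The all-whale run is insufficient because it imposes one selection intensity, K, on both groups. Either could drive significant intensification (K > 1) despite relaxation (K < 1) in the other, although both are aquatic. We will generalise about whales only if the two estimates point the same way, and will otherwise give each group its own conclusion.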